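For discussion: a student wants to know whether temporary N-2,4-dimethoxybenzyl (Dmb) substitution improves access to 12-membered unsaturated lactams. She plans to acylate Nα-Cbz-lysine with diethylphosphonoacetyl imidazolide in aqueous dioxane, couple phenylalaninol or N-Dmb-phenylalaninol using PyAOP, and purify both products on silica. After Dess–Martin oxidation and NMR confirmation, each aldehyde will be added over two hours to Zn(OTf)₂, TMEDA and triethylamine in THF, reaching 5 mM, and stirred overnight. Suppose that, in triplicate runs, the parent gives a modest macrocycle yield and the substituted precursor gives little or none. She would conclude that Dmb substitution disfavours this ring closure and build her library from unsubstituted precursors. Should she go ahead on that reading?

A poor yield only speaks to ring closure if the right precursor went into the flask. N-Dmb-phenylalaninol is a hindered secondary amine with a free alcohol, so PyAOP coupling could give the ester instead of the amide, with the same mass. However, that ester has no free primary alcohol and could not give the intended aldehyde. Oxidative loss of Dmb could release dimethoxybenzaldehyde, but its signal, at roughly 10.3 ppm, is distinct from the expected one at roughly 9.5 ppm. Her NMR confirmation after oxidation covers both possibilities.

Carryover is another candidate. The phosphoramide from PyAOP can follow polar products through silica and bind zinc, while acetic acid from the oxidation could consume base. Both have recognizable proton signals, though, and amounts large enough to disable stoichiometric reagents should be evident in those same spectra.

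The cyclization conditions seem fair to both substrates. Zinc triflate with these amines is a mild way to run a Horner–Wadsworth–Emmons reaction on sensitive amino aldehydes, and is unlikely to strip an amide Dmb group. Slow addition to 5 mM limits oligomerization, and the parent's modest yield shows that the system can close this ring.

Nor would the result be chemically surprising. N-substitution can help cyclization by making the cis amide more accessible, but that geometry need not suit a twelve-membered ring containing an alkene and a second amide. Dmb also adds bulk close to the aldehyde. Is that a property of Dmb, though, or of where she put it? Using N-Dmb-phenylalaninol places it on the nitrogen attached to the aldehyde's α-carbon, where it could obstruct the incoming phosphonate anion and outweigh any help with folding. The precursor has another backbone amide, at the lysine ε-nitrogen. Dmb there would also alter the amide geometry, but without crowding the aldehyde. Her comparison says nothing about that site, so she risks discarding a useful group after one unfavourable placement.

She should not commit the library yet. I would reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde before phosphonoacetylation, then couple plain phenylalaninol and oxidize. She should cyclize this isomer at the same 5 mM alongside the other two, and adopt it if it clearly beats the parent.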